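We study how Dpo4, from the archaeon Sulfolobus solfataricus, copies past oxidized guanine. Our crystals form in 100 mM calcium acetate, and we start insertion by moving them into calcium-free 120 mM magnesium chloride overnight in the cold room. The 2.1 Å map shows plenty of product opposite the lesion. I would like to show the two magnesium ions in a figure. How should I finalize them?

Test catalytic site A for leftover calcium before labeling it. Product builds up throughout the soak, so it cannot identify the ion present at freezing, and magnesium in nucleotide site B cannot either.

Start A at 70% calcium and 30% magnesium. Refine those shares independently of B and product, totaling at most 100%, with B-factors matching nearby ligands. Vary the starting shares and inspect the anomalous map for calcium.

Calcium can dominate after such soaks, but the evidence is limited and Dpo4 may exchange fully, so label whatever these checks support.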